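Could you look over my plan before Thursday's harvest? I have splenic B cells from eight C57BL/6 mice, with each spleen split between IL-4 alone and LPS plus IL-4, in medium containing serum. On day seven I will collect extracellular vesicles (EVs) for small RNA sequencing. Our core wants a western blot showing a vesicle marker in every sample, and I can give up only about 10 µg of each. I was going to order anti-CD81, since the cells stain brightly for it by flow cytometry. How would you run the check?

Order an antibody against mouse CD9 instead. Bright CD81 staining on the cells does not tell you what a blot of their vesicles will show, because that depends on the stimulus. After seven days in IL-4 alone, CD9 is reliably detected, but CD81 and CD63 are not. LPS makes CD81 strong, and LPS plus IL-4 makes CD63 strong too. With CD81, your activated samples would probably pass while the IL-4 half of every pair could fail despite containing EVs. CD9 covers both arms.

1. Spin the harvested medium at 250 × g for 5 minutes, 2,000 × g for 15 minutes and 10,000 × g for 30 minutes, keeping the supernatant each time. Collect the EVs at 118,000 × g for 70 minutes.
2. Put cell-free medium through the same spins, since your serum can supply CD9 of its own.
3. Try the antibody on a pilot preparation from each arm. If any sample cannot spare 10 µg, use the pilot to find the smallest detectable load.
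4. Run about 10 µg per lane in non-reducing SDS buffer, alongside the medium control and a B-cell lysate. Check loading with Ponceau stain.
5. Cut the membrane near 50 kDa. Probe the bottom for CD9 at about 22–27 kDa and the top for calnexin, a debris marker, at about 90 kDa.
6. Pass samples with clear CD9 above the medium control and no detectable calnexin, as long as the lysate shows calnexin. If CD9 is absent, test a known positive before discarding anything.

Tell the core that missing CD81 or CD63 is no reason to refuse the IL-4 samples. The evidence for this pattern is limited and qualitative, so those proteins may be present at low levels, and your pilot is the check that CD9 works in your hands. Passing this blot does not guarantee good libraries.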